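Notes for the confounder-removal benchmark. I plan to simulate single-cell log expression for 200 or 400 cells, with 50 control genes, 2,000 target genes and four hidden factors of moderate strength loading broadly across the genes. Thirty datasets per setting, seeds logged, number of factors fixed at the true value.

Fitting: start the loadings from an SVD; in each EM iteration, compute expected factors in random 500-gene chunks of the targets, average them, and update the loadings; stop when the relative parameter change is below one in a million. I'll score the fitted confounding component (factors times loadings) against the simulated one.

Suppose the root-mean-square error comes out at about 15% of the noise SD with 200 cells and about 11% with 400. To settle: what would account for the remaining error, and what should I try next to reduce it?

The obvious reading is ordinary estimation noise, since each gene's four loadings are learned from only a few hundred cells. Chunking could add to this if each chunk determined the factors poorly, but 500 broadly loaded genes determine them well, and averaging uses all 2,000. As a check, an efficient rank-four fit should have a relative error of roughly √[4 × (1/cells + 1/genes)]. That gives 14.8% for 200 cells and 10.9% for 400, leaving almost nothing for chunking to explain. The error is therefore sampling noise, mostly in the loadings, and the next step is more cells: expect roughly 8% with 800 and 7% with 1,600.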